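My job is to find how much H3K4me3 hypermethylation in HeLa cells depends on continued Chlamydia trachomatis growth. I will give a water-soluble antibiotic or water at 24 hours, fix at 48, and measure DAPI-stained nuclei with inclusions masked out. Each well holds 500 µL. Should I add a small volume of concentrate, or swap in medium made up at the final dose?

Bacterial DNA could be mistaken for nuclei, but the masking takes care of that. The real difference between my options is how much they do to the control. When a sham procedure pushes in the same direction as the treatment, their shared effect drops out of the comparison unseen. I remember that mice lacking any light-sensitive protein can lose their preference for a new maze arm when optogenetic light runs through the delay and test, perhaps from distraction. Little is then left for real stimulation to abolish.

Here the antibiotic should lower the mark, and so does the swap. Changing the medium at 24 hours partly reduces hypermethylation at 48 in this system, possibly because demethylases regain their cofactors. My comparison would be fair, but it would start from a diminished phenotype, and I could underestimate how much methylation late growth produces.

I will use the concentrate, mixing it into about 100 µL of the well's own medium and putting that back, with water handled identically. Since this is a reasoned precaution, I need untouched infected wells to check it, and fresh-medium-only wells to size the refeeding loss. All four conditions get mock-infected partners. I will read the antibiotic's effect once I know whether the water wells match the untouched ones.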